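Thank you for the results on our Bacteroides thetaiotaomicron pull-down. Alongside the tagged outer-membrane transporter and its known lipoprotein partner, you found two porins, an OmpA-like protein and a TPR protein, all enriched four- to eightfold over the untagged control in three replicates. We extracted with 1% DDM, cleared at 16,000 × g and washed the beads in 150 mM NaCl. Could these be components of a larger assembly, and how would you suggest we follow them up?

They could be, but shared outer-membrane fragments are likelier. DDM can solubilise this membrane incompletely, and 16,000 × g leaves small fragments in suspension. Your untagged control cannot exclude this, because those fragments need the bait to reach the beads.

1. Split an extract and clear half at 100,000 × g for an hour before pulling down. Candidates that disappear while the transporter and lipoprotein remain were probably passengers.
2. Compare DDM with 1% LDAO, and try 500 mM NaCl washes, remembering that both can disrupt real interactions.
3. Residual peptidoglycan might also tether passengers, especially the OmpA-like protein. Incubate extract with and without 0.5 mg/mL lysozyme (37 °C, 15 minutes) before pulling down, and see which candidates drop out.
4. Use an unrelated tagged outer-membrane protein as a control.
5. Test survivors by reciprocal tagging and blue native PAGE or size exclusion.

I'd prioritise the TPR protein, especially if it is encoded near the transporter. If everything pellets, improve solubilisation before concluding anything.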